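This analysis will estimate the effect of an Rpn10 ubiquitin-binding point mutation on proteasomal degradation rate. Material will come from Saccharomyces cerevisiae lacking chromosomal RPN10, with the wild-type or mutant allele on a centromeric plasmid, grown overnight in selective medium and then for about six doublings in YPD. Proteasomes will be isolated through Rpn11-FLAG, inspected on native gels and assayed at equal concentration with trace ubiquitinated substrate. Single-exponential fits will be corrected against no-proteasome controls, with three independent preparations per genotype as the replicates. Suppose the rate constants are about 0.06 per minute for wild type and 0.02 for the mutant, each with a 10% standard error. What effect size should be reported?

Your readout responds to substrate loss caused by all the proteasomes in the tube, and Rpn11-FLAG will collect them whether or not they contain Rpn10. Cells that lose the plasmid in YPD could therefore contribute receptor-free particles. Centromeric plasmids are typically lost at roughly 1–2% per division, so six doublings would give around a tenth of cells without one, and those cells initially retain inherited Rpn10.

That is too little to produce your result. If the mutation did nothing, both preparations would carry a similar receptor-free fraction and give similar rates. Even with completely inactive receptor-free particles, about two-thirds of the mutant preparation would have to lack Rpn10, with almost no loss in wild type. If those particles instead behave like the mutant, a 10% share would mean a true wild-type rate near 0.064 per minute, a shift within your error.

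A difference in assembled 26S could also change the rate at equal protein concentration, but one large enough to explain a threefold effect should be obvious on your native gels.

I would report that the mutation slows degradation about threefold, from 0.06 to 0.02 per minute, giving a mutant-to-wild-type ratio of 0.33 ± 0.05 (standard error), or a 67% reduction. The two 10% errors combine to about 14%. With three preparations per genotype, a t-based 95% interval is roughly 2.0- to 4.4-fold. This applies to your substrate at the proteasome concentration used, and corresponds to a half-life rising from about 12 to 35 minutes.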